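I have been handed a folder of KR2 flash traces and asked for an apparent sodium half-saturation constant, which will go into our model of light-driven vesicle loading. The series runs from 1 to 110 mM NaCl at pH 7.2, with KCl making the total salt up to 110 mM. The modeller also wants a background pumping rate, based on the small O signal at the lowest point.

Before fitting, I notice that potassium is highest exactly where sodium is lowest. KR2 pumps potassium weakly, and 1 mM sodium should give almost no O at this pH. My lowest points could therefore be mostly potassium signal. A constant offset won't repair the fit, because that contribution changes along the series.

I need the titration repeated with non-transported N-methyl-D-glucamine (NMG) as the filler, keeping pH and ionic strength unchanged. That is the curve I'll fit. At 1 mM sodium, KCl minus NMG estimates potassium's share. Other groups don't all agree about this effect, so I'll also check it with graded potassium at fixed sodium.

Even then, my constant describes only O formation. O can rise or fall without transport following, so I can't convert its amplitude into flux or book its absence as proton pumping. For the model, I'll request whole-cell currents across intracellular sodium concentrations, balanced with NMG, plus a potassium condition. Until those arrive, I'll leave the background rate blank.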